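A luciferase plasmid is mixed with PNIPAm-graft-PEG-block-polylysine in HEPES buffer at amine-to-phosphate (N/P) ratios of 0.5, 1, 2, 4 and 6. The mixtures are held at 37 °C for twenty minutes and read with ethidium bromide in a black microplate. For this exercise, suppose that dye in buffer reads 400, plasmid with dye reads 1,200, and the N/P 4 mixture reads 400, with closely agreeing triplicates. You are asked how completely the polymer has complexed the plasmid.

A quick answer of "100% exclusion" could overlook a substantial amount of DNA that the dye still reaches.

**1. Why might that answer be wrong when the triplicates agree?**

It assumes that the background remains 400 after polymer is added. These copolymers can reduce ethidium fluorescence by around one quarter in the absence of DNA. Subtracting 400 then removes real DNA signal along with the background. All three replicates share the bias, so their agreement cannot expose it.

**2. How should the measurement be done?**

First, make a blank for each of the five ratios, omitting the plasmid but keeping the polymer concentration, dye, HEPES and twenty minutes at 37 °C. This is the step that matters most.

Second, read these blanks (P) alongside fresh polyplexes (S), dye alone (B) and plasmid with dye (D) on a single plate.

Third, find q = 1 − P/B for every concentration. B is an adequate blank only when all these values are indistinguishable from zero.

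Finally, compute 100 × (S − P)/(D − B), retaining B for the polymer-free reference. If P were 300, q would be 0.25 and the answer would be 100 × 100/800, or 12.5% residual fluorescence. The shortcut loses 100 × qB/(D − B) points, so a high background makes it worse.

**3. What can you then claim?**

You can report relative dye accessibility, which differs from the fraction of plasmid left uncondensed. Look for a plateau in the corrected titration, confirm binding by gel retardation, and examine compactness by light scattering. The correction is inexact because bound polymer may behave differently and intercalated dye may be quenched too.

Until the blanks exist, offer only a provisional range, such as 0 to 13% accessibility. The one-quarter estimate is tentative, and your own blanks could put the answer outside that range. Quenching does not in itself mean that the polymer binds poorly.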